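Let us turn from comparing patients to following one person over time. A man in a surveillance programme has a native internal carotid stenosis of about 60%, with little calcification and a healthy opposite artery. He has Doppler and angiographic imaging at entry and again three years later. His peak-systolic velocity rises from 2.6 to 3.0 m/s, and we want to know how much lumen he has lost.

He may have lost very little, because plaque can also grow along the vessel. You might expect added length to slow the jet through friction. Yet in carotid lesions of about 7 mm and longer, added length goes with a higher velocity through an opening of the same size.

So go back to both angiograms and measure the whole narrowing, in diastole, in the view that shows it longest. For each visit, multiply that length in millimetres by 0.31, then divide by the amount by which peak velocity exceeds 2.02 m/s. That gives a rough area, provided the velocity is well clear of 2.02.

Suppose his plaque extended from 10 to 17 mm. Both visits then give a little over 5 mm², although velocity alone suggested a shrinking lumen.

Be cautious, because this relation comes from differences between patients, and other groups' findings are mixed. Check it against reference areas from your own serial imaging, and never let it settle his treatment by itself.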